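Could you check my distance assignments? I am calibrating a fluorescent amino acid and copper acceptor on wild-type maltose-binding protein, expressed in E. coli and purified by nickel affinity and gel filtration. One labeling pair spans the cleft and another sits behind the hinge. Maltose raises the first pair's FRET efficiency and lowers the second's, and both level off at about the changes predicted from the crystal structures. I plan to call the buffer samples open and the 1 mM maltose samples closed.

Your two pairs move in opposite directions and saturate at the predicted size, so the protein starts open. The case to worry about is wild-type protein from mammalian cells, which can stay closed through extensive washing, apparently holding a host ligand. That calls for W340A and 10 mM maltose. Your bacterial preparation switches fully and needs no mutation. With a Kd near 2 µM, 1 mM maltose fills over 99% of the sites. Assign the open structure to buffer and the closed structure to maltose, as you planned.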